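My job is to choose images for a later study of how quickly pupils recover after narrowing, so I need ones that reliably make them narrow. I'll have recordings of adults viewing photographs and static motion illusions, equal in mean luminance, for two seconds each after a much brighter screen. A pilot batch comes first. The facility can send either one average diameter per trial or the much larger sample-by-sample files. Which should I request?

Under these conditions, illusions produce a brief constriction within the first second, and then the pupil widens again. Trial averages blend the two phases, and skipping that second loses most of the dip, so I could reject exactly the images I need.

I'll plot from onset, subtract the last 500 ms of fixation's mean, and shortlist by negative early slope, reporting late and overall means alongside. I'll fix windows on the pilot, trying 400 to 650 ms first. Calling the dip perceptual would take matched non-illusory controls, since contrast might explain it. I'm requesting the sample-by-sample files.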